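Dear student,

A soil bacterium that makes hardly any iron-capturing compound in the standard succinate broth is easily dismissed as a poor producer. Give it glucose and it may be excellent. Strains prefer different foods, so one broth partly ranks their liking for that broth.

Likewise, membrane-stripped zebrafish sperm can seem paralysed by calcium when supplied with an ATP concentration chosen without calcium. With less ATP they beat, for reasons unknown. The biology differs, but both verdicts depend on a recipe that suited only some contestants.

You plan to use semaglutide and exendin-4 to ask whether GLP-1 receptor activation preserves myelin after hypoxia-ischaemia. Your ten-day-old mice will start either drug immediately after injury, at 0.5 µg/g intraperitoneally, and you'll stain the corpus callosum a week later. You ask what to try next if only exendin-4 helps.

Your recipe, too, is shared, and could shortchange whichever drug it fits badly. Read drugs for strains, and dose for broth. As with the ATP, less may work better, though for a particular reason: at your dose, semaglutide can cause swift, sustained hypoglycaemia and deaths in injured pups, while exendin-4 does not. That probably masks protection, and you might wrongly decide that myelin rescue is peculiar to exendin-4.

Before adding animals or studying penetration, count deaths and check injured pups' blood glucose before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, try one 0.25 µg/g injection with 2 mg/g oral glucose, against vehicle plus glucose, and recheck to see whether they need more sugar.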